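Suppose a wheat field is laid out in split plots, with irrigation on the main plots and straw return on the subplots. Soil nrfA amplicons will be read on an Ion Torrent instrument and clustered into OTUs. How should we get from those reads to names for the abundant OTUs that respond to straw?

Each read samples a gene, and a classifier names it by resemblance to labeled references. Names therefore depend on two inputs: the references and their labels. FunGene's plain lineages leave many abundant, responsive farm-soil nrfA OTUs at "Bacteria", whereas a clade-labeled database leaves far fewer unclassified. Which input deserves the credit is unsettled, so supply both. Collect references with established clades, include soil clones, prefix every rank with the sequence's clade, and run mothur's Wang classifier. A clone carries no organism's identity, so report clone-only matches by clade alone.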